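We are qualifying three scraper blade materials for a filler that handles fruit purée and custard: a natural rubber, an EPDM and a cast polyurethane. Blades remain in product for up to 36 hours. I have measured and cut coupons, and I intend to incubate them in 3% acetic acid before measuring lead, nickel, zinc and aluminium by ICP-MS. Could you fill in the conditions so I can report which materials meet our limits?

Double your coupons and put the second set in 50% ethanol to represent the custard. Acid is usually tougher for zinc and aluminium, but ethanol sometimes liberates enough extra lead or nickel to overturn a comfortable pass. Too little is known to predict this from polymer type, so all three materials need both liquids.

1. Place replicate coupons in individual polypropylene tubes with 2 mL of liquid for every cm², cut faces included.
2. Hold them at 40 °C for ten days, because 36 hours is beyond what the one-day test covers. Include blanks for both simulants and establish quantification limits separately.
3. Dose each extract with ruthenium internal standard and dilute it tenfold using 3.5% nitric acid. Sonicate at 70 °C for 90 minutes, replace the lost volume and analyse.
4. Tabulate both concentrations for every metal. A material qualifies only if the greater of each pair meets its limit.

Rerun close calls, and check any costly rejection in the custard or purée itself, as release into real food may differ.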